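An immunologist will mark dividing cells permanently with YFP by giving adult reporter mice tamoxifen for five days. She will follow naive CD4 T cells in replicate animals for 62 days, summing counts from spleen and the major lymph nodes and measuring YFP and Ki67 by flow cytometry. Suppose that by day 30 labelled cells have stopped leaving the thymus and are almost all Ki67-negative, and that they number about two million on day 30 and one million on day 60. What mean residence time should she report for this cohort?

Let's write down what changes the number of labelled cells: thymic input, plus division, minus loss. By day 30 the input has stopped, and YFP is permanent, so cells cannot disappear by fading. The count halves in 30 days, giving a net loss rate of ln 2 divided by 30, or about 0.023 per day.

Could division be hiding faster loss? Daughters inherit YFP, so it could in principle. But Ki67 lingers for roughly three to four days after mitosis, and almost none of these cells have it. If 1 percent were positive, with each division producing two positive cells, we'd estimate roughly 0.0015 divisions per cell per day. That would shorten our answer by only about three days.

Now we ask whether the two counts are comparable. She won't recover every naive cell in a mouse, but a constant recovery fraction cancels in the ratio. To mislead us, the share of the cohort in the sampled organs would have to shift substantially between days 30 and 60. These are adult mice, weeks past tamoxifen, and the cells have already settled into recirculation, so we have little reason to expect that.

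Might pooling spleen and nodes blur populations with different histories? Naive cells move between these organs over roughly a day, so they mix many times during our interval. Summing the counts actually protects us against redistribution between them.

We can therefore take the reciprocal of the loss rate, 30 divided by 0.693. She should report a mean residence time of about 43 days, or roughly six weeks, corresponding to a half-life of 30 days. This assumes the approximately constant loss rate measured over days 30 to 60, and it describes time in the naive pool, which ends with either death or differentiation.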